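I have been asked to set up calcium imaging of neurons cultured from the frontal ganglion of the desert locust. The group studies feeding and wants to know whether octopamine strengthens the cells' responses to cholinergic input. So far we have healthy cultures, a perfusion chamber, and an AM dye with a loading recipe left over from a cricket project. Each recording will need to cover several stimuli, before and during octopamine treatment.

Choosing and validating the indicator comes first. Cultured migratory locust neurons rapidly sequester and expel several common AM dyes, and my cells may do likewise. With the cricket recipe, a dwindling signal could hide real potentiation, and no drift correction would bring it back. I will start with Cal-520 AM, which works in cultured migratory locust antennal lobe neurons. The failures are one laboratory's qualitative observations, and my species and ganglion differ, so both dyes need testing.

1. I will rinse the cells for 10 minutes in L15 containing 10 mM HEPES at pH 7.3, then incubate them in that medium with 8 µM Cal-520 AM for 90 minutes at 30 °C.

2. I will follow both dyes through a whole session, looking for even, steady fluorescence. Bright specks suggest sequestration, while fading in fields kept dark suggests loss.

3. I will give 5 µM calcimycin early to some dishes and late to others. This ionophore needs no receptors, so a poor response points to the dye. If late responses are weaker, I will shorten the session or alter the loading. If bulk loading keeps failing, I will inject dye.

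4. I will perfuse continuously under dim 475 nm light, taking 500 ms exposures every 2 seconds with 4 × 4 binning.

5. After 10 minutes of baseline to catch spontaneous transients, I will apply 10 µM carbachol for 1 minute and wash for 9 minutes. Acetylcholine could be degraded by surface acetylcholinesterase. Repeated control pulses must give similar peaks and return to baseline before I try octopamine.

6. I will finish every recording with calcimycin, subtract background from each frame, and calculate ΔF/F = (F − F₀)/F₀ from the pretreatment baseline F₀. Each response becomes 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Values above about 110% may mean damage, but since I am looking for potentiation, I will not discard them automatically.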